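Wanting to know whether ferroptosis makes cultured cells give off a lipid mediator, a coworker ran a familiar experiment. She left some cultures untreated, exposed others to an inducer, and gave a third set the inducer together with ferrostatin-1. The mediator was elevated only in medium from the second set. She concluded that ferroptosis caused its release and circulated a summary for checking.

Two other explanations fit her observations. The more important is that ferrostatin-1 turns down production in all cells, healthy ones included. Induction could then multiply output as strongly as ever, from a lower starting point, and happen to finish at the untreated level. The evidence for such suppression concerns prostaglandins in mouse fibroblasts, so she has to check her own cells and mediator.

To do so, she should repeat the experiment with a set receiving only ferrostatin-1. If that set closely matches untreated cells, the ordinary rescue argument holds. If it is lower, she should calculate the fold induction twice, once without inhibitor and once with inhibitor in both numerator and denominator. A two-way ANOVA on logged concentrations tests the difference through its interaction term. Her conclusion gains support when the inhibitor clearly shrinks the fold induction to about one. She should give confidence intervals and absolute concentrations.

The other explanation is that dying cells stop clearing a lipid supplied by the medium. She should incubate cell-free medium in parallel and claim net release only if induced cultures surpass both it and the untreated cultures.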